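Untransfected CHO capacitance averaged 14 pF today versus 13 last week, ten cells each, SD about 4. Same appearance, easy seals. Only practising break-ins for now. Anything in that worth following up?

No, that's ordinary sampling variation. The standard error of the difference is about 1.8 pF, larger than your 1 pF shift, and both averages are normal for CHO cells. Carry on practising your break-ins.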